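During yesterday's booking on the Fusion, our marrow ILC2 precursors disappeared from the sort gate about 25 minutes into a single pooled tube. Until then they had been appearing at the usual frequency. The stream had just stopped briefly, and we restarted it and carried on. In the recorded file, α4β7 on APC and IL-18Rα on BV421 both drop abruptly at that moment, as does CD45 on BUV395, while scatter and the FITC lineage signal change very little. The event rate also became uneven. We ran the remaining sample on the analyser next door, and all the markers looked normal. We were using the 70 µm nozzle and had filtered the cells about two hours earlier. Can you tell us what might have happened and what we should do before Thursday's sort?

The likeliest explanation is that the laser delays no longer matched the flow after the restart. Scatter and FITC come from the blue laser, normally the timing reference, while APC, BV421 and BUV395 are read from three other lasers at set time offsets. If cells cross the flow cell at a different speed, those signals miss their windows together. The normal analyser run clears your staining.

I'd suspect a partial nozzle clog first, given the stoppage, uneven event rate and two hours since filtering. Sonicating the nozzle for about a minute, cleaning the flow cell and reseating the nozzle should fix that. Next is air in the flow cell or sheath filter, which needs the filter bled and the stream restarted. Less likely is unstable sheath pressure, so check the tank level, lid seal and air line.

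Send the facility your plots against time and ask them to run multicolour beads before Thursday. If the signals are still low, temporarily widen the window extension, as recovery points to timing. Rechecking after each fix will identify the cause. Once the fluidics are stable, have them run CS&T and Accudrop. If the beads remain dim, it needs an engineer and you need another sorter.

On the day, filter through 35 to 40 µm mesh immediately before loading, and run small, cold aliquots at about 10 to 20 million cells per ml in calcium-free PBS with 2% FCS and 2 mM EDTA. Lineage depletion beforehand will shorten the sort considerably. The 100 µm nozzle is slower, but worth using if clogs recur.

Keep CD45 BUV395 against time on screen. After any stoppage, take off the collection tube, confirm that the signals and breakoff have returned, and recheck drop delay before resuming into a fresh tube. Check the purity of yesterday's cells before relying on them if the same collection tube stayed on, since a faltering stream can spray unwanted cells into it.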